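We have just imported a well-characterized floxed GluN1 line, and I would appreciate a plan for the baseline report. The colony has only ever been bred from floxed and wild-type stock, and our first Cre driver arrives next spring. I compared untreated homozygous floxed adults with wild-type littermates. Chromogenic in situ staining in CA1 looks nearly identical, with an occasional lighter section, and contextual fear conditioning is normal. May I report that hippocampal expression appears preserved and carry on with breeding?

Yes, the ordinary comparison is enough for this report. Similar observations deserve suspicion in tissue where Cre has been active. There, some neurons can lose both gene copies while their neighbors keep the layer dark and the behavior normal, and roughly half may lack NMDA currents with little outward sign. Finding that fraction takes recordings from individual cells.

Your animals have never been exposed to Cre, and neither has their breeding stock. Nothing has been present to excise the floxed segment, so there is no reason to search for a hidden population of knockout neurons. I would proceed as follows.

1. Match each animal to its genotyping record, and list the age, sex and number of mice in each group.
2. Compare sections from the same hippocampal level that were processed in the same run. Confirm that your negative control probe gave little background.
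3. Have someone assess the staining without knowing the genotypes, using several sections per mouse and treating the mouse as the unit. Section thickness and color development commonly account for an occasional lighter section, so look at your processing notes for those slides.
4. Show representative images taken with identical settings. Describe the pattern and intensity as comparable, without converting the color into a percentage of receptor remaining, because the reaction is not linear.
5. Present the freezing scores separately, with the group difference and its confidence interval.

A suitable sentence would be: "In the absence of Cre, homozygous floxed mice showed hippocampal GluN1 mRNA staining and contextual fear conditioning comparable to those of wild-type littermates."

Then go ahead and expand the colony. Keep the staining protocol and images as a reference, and arrange next spring's crosses so that they yield Cre-negative floxed littermates as controls. You do not need to book any electrophysiology to complete this baseline.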